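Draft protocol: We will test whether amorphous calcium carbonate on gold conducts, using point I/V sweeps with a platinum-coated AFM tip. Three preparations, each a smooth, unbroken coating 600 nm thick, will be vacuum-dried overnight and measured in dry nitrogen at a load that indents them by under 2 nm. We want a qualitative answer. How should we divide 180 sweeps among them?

Comments: Allocating sweeps assumes that each one reports on the specimen. When a probe sits very near the opposite electrode, it may register current even on an insulator, and repetition only reproduces the error. With nanoparticles, such leakage can reach about 20 nm. Its cause is unknown and labs' results are mixed, so anyone working at those heights should check where insulating and conducting references separate on their own setup.

That artefact needs a short gap, however. Your unbroken coating keeps the tip about thirty times farther away, so spend the sweeps on ordinary replication.

1. Choose 20 well-separated points per preparation in non-contact mode.
2. Record three sweeps at each, lifting the tip between points.
3. Fit the slopes near zero bias and compare them with the noise.
4. Report each preparation as one replicate.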